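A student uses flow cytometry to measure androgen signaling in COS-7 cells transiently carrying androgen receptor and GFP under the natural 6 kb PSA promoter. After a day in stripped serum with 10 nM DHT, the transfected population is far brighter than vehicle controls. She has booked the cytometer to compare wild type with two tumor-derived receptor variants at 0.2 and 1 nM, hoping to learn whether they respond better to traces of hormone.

**1. What must she do before anything else?**

She must run a full wild-type dose series on her own promoter, alongside a GFP reporter with two hormone response elements and a TATA box. DHT's high affinity suggests that 1 nM should nearly saturate the response, but that reasoning can overpredict induction tenfold or more. In these cells, PSA may give just 1- to 2-fold at 1 nM, where a tandem reporter responds well. Swapping luciferase for GFP does not remove this dependence on the promoter. Evidence across laboratories is mixed, so her pilot should decide which construct she uses. For trace hormone she should favor the tandem reporter, after checking vehicle fluorescence, since a bright baseline shrinks fold induction.

**2. How should she design and interpret that series?**

She should use vehicle, 0.1, 0.2, 1 and 10 nM, adding 2, 3 and 5 nM for the rise and 30 and 100 nM to look for a plateau. Using mean fluorescence of transfected cells, corrected for autofluorescence, she fits fold = 1 + (maximum − 1) × c^n / (EC50^n + c^n). Here c is DHT concentration, and n is a freely fitted slope. If signal above vehicle grows more than tenfold between 1 and 10 nM, n cannot be one. Dim low-dose PSA samples probably reflect the promoter when both the 10 nM control and the parallel tandem reporter light up.

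**3. How should she then compare the variants?**

She divides each signal by receptor protein level and scales it to vehicle-treated wild type, keeping basal differences visible. She computes 100 × (variant / wild type − 1) for vehicle and every responsive dose, as the sign can change with dose. Interesting variants go back onto PSA at effective doses, because promoters occasionally disagree. Different cells, serum, ligands or receptor amounts call for recalibration, and endogenous genes need their own measurements.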